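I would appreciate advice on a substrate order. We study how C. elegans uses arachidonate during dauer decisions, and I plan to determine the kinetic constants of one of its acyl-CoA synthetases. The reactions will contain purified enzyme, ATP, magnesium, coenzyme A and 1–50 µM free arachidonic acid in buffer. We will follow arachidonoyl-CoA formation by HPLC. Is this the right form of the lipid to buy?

Buy the free acid. It can give a false negative when mixed into bacterial food to rescue worms, and methyl arachidonate is the better choice for that job. Your tubes contain purified enzyme, with no lawn or animal between it and the substrate. The synthetase also needs the free carboxyl group, which a methyl ester blocks. Include a blank without enzyme, measure initial rates across your concentration range, and run the kinetics with arachidonic acid as planned.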